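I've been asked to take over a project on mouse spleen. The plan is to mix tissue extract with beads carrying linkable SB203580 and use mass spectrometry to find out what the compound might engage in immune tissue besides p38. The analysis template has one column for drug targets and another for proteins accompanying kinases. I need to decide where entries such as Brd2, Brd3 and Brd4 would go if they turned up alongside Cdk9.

My instinct is the second column, but knowing a partner doesn't tell me what holds a protein on the bead. In human HL60 extracts, LY294002 beads collect all three BET proteins, and that compound binds BRD4's first bromodomain. The evidence that linkable SB203580 enriches them is softer, and direct binding is only a possibility. Mouse spleen is a further step away, so I'll use the same approach as a starting point and check it here.

I need four aliquots of one extract. One gets ligand-free beads. The others get SB203580 beads with vehicle, saturating JQ1 or MgATP. I'll blot Brd4, Brd2 and Cdk9 with antibodies that recognize the mouse proteins.

I'll favor direct binding if the BET bands beat the blank, disappear with JQ1 while Cdk9 holds, and survive when MgATP strips Cdk9. Free SB203580 wouldn't settle it, since it would remove targets and companions alike.

Until then, a co-enriched trio goes in the target column, marked as putative direct binders that could still be arriving indirectly.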